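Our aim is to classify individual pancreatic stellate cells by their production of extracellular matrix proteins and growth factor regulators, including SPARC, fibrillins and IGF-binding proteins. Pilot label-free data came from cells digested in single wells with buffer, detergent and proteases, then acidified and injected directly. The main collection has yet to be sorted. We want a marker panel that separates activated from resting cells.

These candidates are rich in disulfides, so ranking markers from unreduced digests could overlook them. We will first add 1 mM fresh dithiothreitol to the digestion mix, leave out alkylation, and acidify promptly to pH 2 to preserve the freed thiols. Searches will treat cysteine as unmodified, with fixed carbamidomethylation disabled. Since the benefit is inconsistent across laboratories, we will check cysteine precursors and total identifications against size-matched untreated cells, without match-between-runs. Marker selection will then use only cells prepared with the better recipe.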